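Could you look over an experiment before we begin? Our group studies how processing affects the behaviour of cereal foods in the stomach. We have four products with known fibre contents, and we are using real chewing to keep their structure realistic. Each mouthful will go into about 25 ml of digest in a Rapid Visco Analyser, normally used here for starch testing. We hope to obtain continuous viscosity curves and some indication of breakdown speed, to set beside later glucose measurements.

Modify the cup before you collect any samples. Chewing binds cereal into a mass that can rotate with the paddle while thin fluid surrounds it. With nothing fixed to break against, it disperses late, and the viscosity carries an error of unknown size and direction.

**Prepare the cup.** Secure three plastic strips vertically on the inner wall as baffles, spaced at 120°. Strips of 1 × 1 × 50 mm reduce the narrowest gap to about 1 mm. Retain your standard paddle, as a cut-down one would probably mix the mass even less. Verify free rotation and adhesion in warm acid, and watch for hard particles that could jam.

**Prepare the samples.** Let the donor chew three boluses for disposal, then establish bolus dry matter product by product. Divide 3.1 by the dry matter fraction to get the grams required. Dilute to 25% solids with water, then 1:1 with gastric fluid that includes pepsin and sufficient acid for pH 3.

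**Run the digestion.** Use 37 °C and 120 rpm for two hours, saving a reading every second from time zero. These are working settings with a narrow evidence base, so inspect a practice run for a lump on the paddle. Settle any changes to speed or baffles before running all products in triplicate, in random order. Neutralise the digests with bicarbonate and verify breakdown by same-day wet sieving across roughly 3 mm to 0.25 mm.

**Interpret the curves.** Take final apparent viscosity from the baseline and use it only for comparison, since the cup no longer has its calibrated shape. Do not filter out the brief spikes. They probably record pieces over about 2 mm catching between paddle and baffle, and their persistence is your qualitative indicator of breakdown speed. You will still need the glucose measurements, because neither readout predicts glucose release by itself.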